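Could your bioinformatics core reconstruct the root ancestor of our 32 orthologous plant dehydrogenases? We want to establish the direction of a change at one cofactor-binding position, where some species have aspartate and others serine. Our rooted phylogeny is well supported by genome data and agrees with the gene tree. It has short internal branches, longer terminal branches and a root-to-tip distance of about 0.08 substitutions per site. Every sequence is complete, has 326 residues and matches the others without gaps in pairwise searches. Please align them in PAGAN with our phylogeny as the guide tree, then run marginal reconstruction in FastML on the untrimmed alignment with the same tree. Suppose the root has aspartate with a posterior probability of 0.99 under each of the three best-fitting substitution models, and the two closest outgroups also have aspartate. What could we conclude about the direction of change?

A posterior of 0.99 is conditional on the alignment, the tree and the model, so its worth depends on how secure those are. Using one tree for both alignment and reconstruction can be circular, because PAGAN places gaps according to that tree, and the resulting columns may then favour it. Your sequences, however, are complete, equal in length and match without gaps. There is essentially one possible alignment, so neither another aligner nor trimming should change the column of interest.

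A misplaced root could reverse the inferred direction, as could a gene history that differs from the species history. Your root has genome-scale support, and the orthologues give a matching gene tree. Aspartate in both closest outgroups adds evidence from outside the group, since a serine root would then require an extra change on the stem or separate gains of aspartate outside it.

Repeated substitutions could also erase the ancestral signal, but at 0.08 substitutions per site from root to tip, they should be uncommon. The longer terminal branches are still short in absolute terms, and short internal branches mean that many lineages offer nearly independent evidence about the root. A cofactor-binding site may be under selection that all three models describe poorly, so I would not treat 0.99 as an exact probability. Even so, overturning it would take convergence on aspartate that nothing here suggests.

The genetic code does limit the wording. Aspartate and serine codons differ by at least two nucleotides, so there may have been an intermediate residue. The root state alone also does not tell you how often serine arose, or whether any lineage later reverted.

We can run the analysis as requested. With the result you describe, you could conclude with high confidence that aspartate is ancestral in this group and serine is derived, so the overall direction of change was from aspartate to serine.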